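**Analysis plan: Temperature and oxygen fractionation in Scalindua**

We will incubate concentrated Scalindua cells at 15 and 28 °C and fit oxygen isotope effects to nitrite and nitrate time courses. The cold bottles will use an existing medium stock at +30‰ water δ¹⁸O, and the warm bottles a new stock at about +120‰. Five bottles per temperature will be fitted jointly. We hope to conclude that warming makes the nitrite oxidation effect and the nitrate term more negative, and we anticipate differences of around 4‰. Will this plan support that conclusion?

It will not, because temperature and water label change together. In dense Scalindua cultures, the fitted oxidation effect becomes about 8‰ more negative as water δ¹⁸O rises by roughly 120‰, and the nitrate term follows it. The difference between the stocks could therefore produce the entire anticipated result. Joint fits of five bottles would only make it look convincing. The plan is revised as follows.

1. **Design.** Both temperatures will use the same four waters, namely unlabelled, +26, +57 and +110‰, in triplicate. Every biomass batch will be divided across all conditions.
2. **Fitting.** Each bottle will have its own fit, with a term for oxygen exchange between nitrite and water.
3. **Nitrate term.** For each bottle, we will calculate E = ⅔ × oxidation effect + ⅓ × water-incorporation effect.
4. **Inspection.** At each temperature, we will plot all oxygen effects, E and fitted nitrogen effects against water δ¹⁸O. Drift confined to oxygen would suggest a label-dependent error in the model or calibration, without identifying which. Accompanying nitrogen drift would suggest run differences or parameter trade-offs, without excluding such an error. These plots diagnose drift and do not eliminate it.
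5. **Sensitivity.** If estimates drift, we will refit with biological exchange held equal across waters at 0.108, 0.120, 0.132, 0.150 and 0.180 per hour. We expect that this can flatten the reduction trend while leaving the oxidation trend, and we will not present the best-looking rate as measured exchange.
6. **Pooling.** Within a temperature, waters will be combined only when their estimates are precise, agree and do more than reproduce the priors. Otherwise, we will report each water and carry the range as uncertainty.
7. **Decision.** We will compare temperatures within matching waters, without assuming that the drift is equal at both. We will claim a temperature effect only if the difference holds in every water and survives the carried uncertainty. If it does not, we will report the comparison as unresolved.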